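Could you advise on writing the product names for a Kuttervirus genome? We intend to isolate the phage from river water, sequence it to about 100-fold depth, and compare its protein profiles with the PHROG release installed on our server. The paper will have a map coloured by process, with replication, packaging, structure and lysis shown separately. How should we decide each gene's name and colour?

Two questions are easily merged when you classify by resemblance: which group does this belong to, and is the group correctly described? An E-value answers only the first. If the description is mistaken, an excellent match simply delivers the mistake.

Your names and colours would both come from those descriptions, and in this genus one could make you paint a probable nucleotide supply gene as a packaging gene.

Look for phrog_800. Its September 2021 label, "terminase small subunit", is probably wrong. In Kuttervirus the usual small and large subunit genes sit together far away, while this gene is followed by thymidylate synthase and other nucleotide metabolism genes. Its protein also matches deoxynucleoside kinase structures.

Assign families first, at a probability of at least 80% and an E-value of at most 1e-4. Next, list any normally single roles that appear twice, compare every profile with pdb70, and inspect coverage and neighbours. If those three lines of evidence contradict the label in your genome, let them outweigh even the best family score. Write "putative deoxynucleoside kinase", colour it with nucleotide metabolism, and note the old label and release.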